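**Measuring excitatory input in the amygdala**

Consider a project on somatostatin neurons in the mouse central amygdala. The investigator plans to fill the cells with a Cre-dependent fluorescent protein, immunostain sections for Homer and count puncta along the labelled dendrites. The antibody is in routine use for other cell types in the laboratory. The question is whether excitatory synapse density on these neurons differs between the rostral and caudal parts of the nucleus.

A postsynaptic marker must be judged on the cells whose synapses will be counted. GRPR neurons of the mouse lumbar superficial dorsal horn illustrate why. Many of their excitatory synapses stain very weakly for Homer, although surrounding synapses typically stain better and their Homer1 mRNA is no lower than that of nearby excitatory cells. A count can therefore pass the obvious quality checks and still be likely to omit synapses.

This finding comes from one antibody in tissue fixed with 4% formaldehyde. It has not been established in the amygdala, where the appropriate first step is a pilot.

1. Prepare sections in which the somatostatin neurons carry only a cell fill.
2. Include a filled reference population known to give clear Homer staining.
3. Stain both for Homer and glutamatergic boutons, using the same processing and imaging conditions.
4. Conceal the Homer channel and select spines apposed to boutons.
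5. Restore the channel and grade every selected spine as clear, faint or unstained.

The fourth step is the essential one. An observer who can see Homer while choosing spines tends to pass over the very spines the pilot is meant to find. An excess of poorly stained target spines reveals a detection problem, but cannot say whether scarce protein, a concealed epitope or something else is responsible.

For spinal GRPR neurons, the recommended substitute is Cre-dependent viral PSD95-tagRFP delivered with the fill. It labels most spines, though its totals await comparison with Homer's. Using it elsewhere requires confirming that puncta face glutamatergic boutons and, as overexpression might modify synapses, comparing spine density with fill-only controls.

Let the pilot decide. When both populations stain badly, repair the staining protocol. When the amygdala spines are faint or unstained more often than the reference spines, adopt and validate another marker. When nearly all spines in both are clear, count with Homer.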